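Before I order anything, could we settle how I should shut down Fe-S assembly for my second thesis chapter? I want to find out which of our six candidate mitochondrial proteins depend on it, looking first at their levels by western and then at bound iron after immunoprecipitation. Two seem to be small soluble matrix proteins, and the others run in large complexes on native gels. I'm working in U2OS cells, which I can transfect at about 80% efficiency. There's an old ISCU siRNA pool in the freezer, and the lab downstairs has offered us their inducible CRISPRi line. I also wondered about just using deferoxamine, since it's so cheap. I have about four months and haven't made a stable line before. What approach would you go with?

I'd go with siRNA, since 80% transfection is plenty and it leaves most of your four months for experiments. Order two individual siRNAs against ISCU, one against NFS1 for confirmation, and a nontargeting control. Use the old pool for a pilot this week.

Reverse transfect at 10 to 20 nM, repeat every three days, and harvest on days 3, 6 and 9. Choose the earliest point at which aconitase activity, SDHB and lipoylated proteins fall while cells remain healthy, probably day 6. Add 50 µg/mL uridine and 1 mM pyruvate, and use citrate synthase or VDAC as a loading control.

The soluble proteins should be easier to interpret, because the others may disappear simply when an Fe-S partner is lost. Unchanged levels don't exclude a cluster, so take all six forward if you can. Label with 55Fe-transferrin for the final 48 hours, normalize counts to recovered protein, and run an IgG control for each siRNA.

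For the large complexes, ISCU or NFS1 knockdown may raise counts despite cluster loss, because mitochondria accumulate iron. This varies between systems, so pilot lysate and IgG counts first. If they rise, don't rely on subtraction: deplete the suspected cluster-ligating subunits instead and pull down through another subunit. Cysteine mutants then help assign the iron to your candidate.

Deferoxamine at 100 µM overnight is only supporting evidence, as it also affects heme and other iron enzymes. CRISPRi becomes worthwhile if knockdown is weak or you need many large dishes, but allow four to six weeks to introduce and validate guides.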